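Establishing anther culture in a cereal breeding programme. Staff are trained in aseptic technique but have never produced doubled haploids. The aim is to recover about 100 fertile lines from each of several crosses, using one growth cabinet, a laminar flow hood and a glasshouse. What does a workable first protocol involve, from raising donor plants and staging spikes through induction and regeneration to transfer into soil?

Assuming spring wheat, I would pilot this protocol on two crosses and a known responsive cultivar. Barley does better with mannitol pretreatment and FHG medium, and rice with N6.

Sow donors fortnightly in the glasshouse at about 18°C by day and 14°C at night. Cut tillers in the boot when microspores are mid to late uninucleate, checking with acetocarmine squashes. Refrigerate them in water at 4°C for two weeks.

Disinfect spikes in 1% hypochlorite for 15 minutes and rinse three times. Culture about 100 anthers per 60 mm dish on W14 with 90 g/L maltose, 2 mg/L 2,4-D and 0.5 mg/L kinetin. Give three dark days at 32°C, then four to six weeks at 28°C.

Move 1 to 2 mm embryos to solid 190-2 regeneration medium at 25°C with 16-hour days. Once batches overlap, run the cabinet at 26°C and box the induction dishes. Pot rooted green plants under covers.

At tillering, soak haploids' crowns in 0.1% colchicine with 2% DMSO for five hours, rinse and repot. Colchicine is highly toxic, so wear protection and keep it out of the laminar hood. Bag spikes before flowering.

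At two green plants per 100 anthers and half setting seed, budget 10,000 anthers per cross, adjusting after the pilot. Switch unresponsive or mostly albino wheat crosses to maize pollination.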